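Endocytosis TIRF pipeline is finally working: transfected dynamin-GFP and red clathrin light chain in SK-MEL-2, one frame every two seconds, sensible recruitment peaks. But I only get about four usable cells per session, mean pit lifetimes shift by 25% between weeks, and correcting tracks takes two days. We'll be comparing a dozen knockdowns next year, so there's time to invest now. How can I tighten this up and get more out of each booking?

I'd invest in knock-in cells first, since variable expression probably drives both the low yield and the drift.

1. Request the Drubin lab's genome-edited CLTA-RFP, DNM2-GFP SK-MEL-2 line. Failing that, make stable lines and sort for low expression.
2. Fix the plating density, coating, serum lot, TIRF angle and laser power, and verify 37°C at the dish.
3. Use autofocus and multiwell glass dishes, aiming for 15 to 20 cells per booking at 5 to 10 minutes each.
4. Replace hand correction with cmeAnalysis, validated against your corrected movies. One frame per second helps linking, if bleaching allows.
5. Include a non-targeting control every session, and run each knockdown on at least three days, treating days as replicates.

Before scaling up, run controls for three weeks to see what effect size you can detect.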